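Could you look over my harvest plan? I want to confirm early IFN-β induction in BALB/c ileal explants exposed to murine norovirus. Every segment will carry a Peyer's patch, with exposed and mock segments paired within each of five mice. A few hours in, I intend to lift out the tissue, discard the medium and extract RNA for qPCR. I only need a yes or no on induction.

You are sampling early norovirus infection with a patch on every segment, and that settles the harvest. Discarding medium loses the IFN-β response after overnight poly-γ-glutamic acid, when the rise is in villi shed from the tissue. Early in norovirus infection, both villi and patches respond, and patches respond more, so your forceps will pick up the strongest responder.

Homogenize each segment, subtract the reference Cq from the IFN-β Cq to get ΔCq, and calculate 2^−(exposed ΔCq − mock ΔCq) per mouse. Go ahead with the tissue harvest you planned.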